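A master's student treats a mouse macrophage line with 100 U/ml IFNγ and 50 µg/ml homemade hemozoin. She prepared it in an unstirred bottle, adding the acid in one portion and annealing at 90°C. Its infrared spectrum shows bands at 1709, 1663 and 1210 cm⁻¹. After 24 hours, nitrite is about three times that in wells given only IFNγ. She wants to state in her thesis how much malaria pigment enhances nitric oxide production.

**What does she still need to learn about her material?**

She needs its crystal size, which those bands cannot reveal. Her procedure favors aggregated nanocrystals, which stimulate these cells more per microgram. Parasite-sized synthetic crystals would be expected to give nearer twofold, so her increment above IFNγ alone may be doubled. These magnitudes rest on one cell line.

**How should she obtain a better figure?**

She should remake the hemozoin, stirring during dissolution and while dripping in propionic acid over 20 minutes to about pH 4, then annealing undisturbed at 70°C for 18 hours. After washing and drying, she should require uniform 0.8–1.0 µm crystals by scanning electron microscopy and Cu Kα (031) and (131) diffraction peaks about 0.3° wide. Assaying both batches together then measures the original's bias.

**Would a lower result show that she had overestimated natural pigment?**

No, because both batches are synthetic. Lipid-bearing natural pigment can outperform acid-precipitated hemozoin, although the evidence is limited and leaves crystal size unknown. She must test her validated batch against natural pigment at equal heme doses.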